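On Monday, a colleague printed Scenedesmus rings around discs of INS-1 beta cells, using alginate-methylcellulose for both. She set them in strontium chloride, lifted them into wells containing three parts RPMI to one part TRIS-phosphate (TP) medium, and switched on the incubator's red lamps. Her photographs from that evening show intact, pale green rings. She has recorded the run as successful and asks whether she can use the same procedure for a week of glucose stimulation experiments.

The procedure needs one more step before she repeats it. Scenedesmus lifted straight from strontium into an RPMI blend can be dead within days while looking healthy on the first evening. Her photographs therefore cannot establish success.

After ten minutes in 70 mM SrCl₂, she should remove the bath and at once immerse the entire print in TP for five minutes. The blend goes on afterward. Merely dipping the prints would still lose most of the photosynthetic activity. Her TP should contain 0.75 g/L sodium nitrate in place of ammonium chloride to spare the beta cells. Strontium phosphate precipitation is no reason to hesitate, as RPMI contains more phosphate than TP does.

Support for this step is limited to a single strain, so she should run it beside her original procedure and rings maintained in TP. Greening and photosynthetic yield on days one, four and seven will show whether it helps. She also needs beta-cell viability with and without immersion, because an insulin stimulation index can appear respectable when most cells have died.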